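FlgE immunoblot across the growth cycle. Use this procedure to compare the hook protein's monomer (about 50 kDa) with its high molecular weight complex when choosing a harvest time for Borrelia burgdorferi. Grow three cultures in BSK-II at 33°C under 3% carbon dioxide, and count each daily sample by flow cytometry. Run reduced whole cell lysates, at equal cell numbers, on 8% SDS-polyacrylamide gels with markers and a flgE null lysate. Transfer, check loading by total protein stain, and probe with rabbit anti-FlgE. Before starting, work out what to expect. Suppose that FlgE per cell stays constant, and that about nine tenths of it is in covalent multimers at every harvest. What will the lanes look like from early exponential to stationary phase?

If this blot misled you despite good controls, the likeliest culprit would be poor entry or transfer of the complex. A total protein stain mostly reports ordinary-sized proteins, and the null lane only establishes specificity, so neither would reveal multimers left behind. The complex would have to be detected about nine times less efficiently than monomer for the two to look equal. Some loss is likely, especially if you trim off the gel top, but with similar multimer sizes it should affect every harvest alike. It would distort the apparent proportion without creating a trend.

Culture does change Borrelia's protein profile, so one might wonder whether the complex exists in a host. However, the cross-link forms through FlgE's own chemistry in assembled hooks, and you are choosing when to harvest cultures, so that doubt doesn't affect the decision.

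Expect essentially the same lane from early exponential to stationary phase: a strong band or cluster near the top of the gel, possibly extending to the well, and a weaker monomer near 50 kDa, both absent from the null. Neither should change systematically at equal cell numbers. Transfer the whole gel top, don't expect the signals to read exactly nine to one, and harvest for yield and cell condition, probably in late exponential phase.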